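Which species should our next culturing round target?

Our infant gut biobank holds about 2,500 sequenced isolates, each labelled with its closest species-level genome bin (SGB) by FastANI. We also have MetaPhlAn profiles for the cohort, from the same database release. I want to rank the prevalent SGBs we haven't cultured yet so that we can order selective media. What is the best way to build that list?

First run simulated reads from isolates in every one of your bins through MetaPhlAn, to learn what it calls the organisms you already own. Its markers can place a whole bin under a different SGB from FastANI's choice, even with strong matches and the same release. Simply subtracting your current labels could send you hunting for something already in your freezer.

Pick three to five random genomes per bin, plus all that miss the working cutoffs of over 94% identity and over 30% aligned fraction. That sample size is untested, so try more wherever a costly decision depends on it. Generate reads for each separately with ART, at tenfold coverage and your cohort's read length. Reuse the cohort's MetaPhlAn version, database and options.

When a bin's tested genomes all return the same different SGB, relabel the entire bin. When they conflict, profile and assign every member. Below-cutoff genomes take whatever SGB MetaPhlAn clearly assigns, which may remove further targets.

Now subtract these final identifiers, group suffixes intact, from the cohort's SGBs and rank the remainder by prevalence.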